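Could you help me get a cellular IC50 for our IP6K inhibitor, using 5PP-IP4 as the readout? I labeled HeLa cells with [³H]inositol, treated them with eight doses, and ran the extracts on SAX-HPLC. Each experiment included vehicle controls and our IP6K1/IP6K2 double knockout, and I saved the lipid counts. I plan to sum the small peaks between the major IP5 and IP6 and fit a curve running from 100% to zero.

The peak at the 5PP-IP4 position can be mostly IP6K-dependent in untreated cells, yet an unidentified remnant persists with no IP6K at all. Forcing your curve to zero would make the inhibitor look too weak. Summing peaks also distorts it, because the earlier one, I(2,3,4,5,6)P5 or I(1,2,4,5,6)P5, grows when IP6Ks are lost.

1. Confirm that IP6K3, IP7 and IP8 are undetectable in your knockout, so that it can represent full inhibition.
2. Locate both minor peaks with standards and integrate each alone.
3. Divide the later peak by lipid counts, then by the corresponding vehicle value from that experiment. Call the result Y for each dose and R for the knockout.
4. Fit (Y − R)/(1 − R) against dose, using at least three experiments. The IC50 is where the curve crosses 0.5.

This assumes that neither the drug nor the knockout changes the co-eluting material. The pattern is known from only one cell line and separation method, so check that your own R leaves enough range for a fit.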